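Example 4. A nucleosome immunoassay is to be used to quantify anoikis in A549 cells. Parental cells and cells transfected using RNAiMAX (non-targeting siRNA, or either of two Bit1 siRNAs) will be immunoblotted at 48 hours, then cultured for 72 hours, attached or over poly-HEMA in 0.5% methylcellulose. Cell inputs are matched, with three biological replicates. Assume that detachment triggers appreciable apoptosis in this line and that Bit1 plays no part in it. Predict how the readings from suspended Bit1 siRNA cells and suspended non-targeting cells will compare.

With Bit1 playing no part, a difference would have to come from the transfection or the measurement, so I would check those first.

An siRNA can silence unintended survival genes, and the lipid can stress cells. However, the non-targeting cells receive the same lipid and RNA load, so delivery stress should be shared. It also peaks in roughly the first day or two, whereas you replate matched inputs at 48 hours and read at about 120 hours. Sequence-specific effects are not shared, and at a typical 10 to 25 nM they can lower unintended transcripts, usually by less than twofold. That might nudge one siRNA's reading, but mimicking a Bit1 phenotype would require two different sequences to shift apoptosis substantially in the same direction, which is unlikely.

Knockdown may also fade. Attached A549 cells double roughly daily, and silencing commonly lasts about four to seven days, so your blot may overstate the depletion remaining at harvest. Suspended cells divide more slowly and dilute the siRNA less. In any case, the return of a protein that has no role in anoikis cannot change this comparison.

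The assay signal has limits too. A few hundred to a thousand apoptotic cell equivalents can give a strong reading, so lysate from tens of thousands of cells could saturate it. Meanwhile, cells that die early can become leaky within roughly a day and lose nucleosomes to the medium well before 72 hours. Both effects could compress the readings, but they apply equally to the suspended groups and would not create a gap. A lysate dilution series will confirm that you are in range.

You should expect both suspended Bit1 siRNA groups to read about the same as the suspended non-targeting cells, with a ratio near one, even if the blot shows strong knockdown. All three should read clearly above their attached counterparts, and suspended parental cells should be broadly similar.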